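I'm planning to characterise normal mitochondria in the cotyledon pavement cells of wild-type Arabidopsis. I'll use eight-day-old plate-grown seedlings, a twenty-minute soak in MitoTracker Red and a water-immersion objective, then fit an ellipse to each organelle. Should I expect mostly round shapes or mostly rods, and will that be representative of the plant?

Best answer: Notice that you will only ever see organelles that have taken up your label. Anything that enters working cellular machinery may alter it without obvious harm, and if every sample gets it, you have nothing to reveal the change. Brain imaging has this problem: a slow calcium indicator, strongly expressed in the mouse dentate gyrus, raises the excitability of the very neurons whose firing it reports.

Your indicator is the dye, and your equivalent of firing is shape. The direction is a particular finding in Arabidopsis, where stained mitochondria appear larger and more elongated than protein-labelled ones. Altered membrane potential and nonspecific binding are possible but unproven explanations. The evidence is too thin to predict your proportions, but expect a lean towards rods that you could mistake for the plant's usual state.

For representative shapes, use unstained seedlings stably expressing a matrix-targeted fluorescent protein, and confirm the main result with an outer membrane marker. Keep light history the same throughout. Don't try to clear the dye just by overlaying its outline on the reporter's, because real elongation would appear in both channels. Compare separate stained and mock-stained seedlings in the reporter channel. If you can only get dye images, report them as stained mitochondria whose length may be overestimated.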